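Reading a coarse screen hastily, I would have called peracetic acid useless for mapping salicylate in tissue by mass spectrometry. In fact, a small amount in the sprayed coating boosts the signal. Slightly more suppresses it, probably helped by the growth of large, irregular crystals.

My other reading concerned lighting up amplified DNA with a dye that binds where uracil has been removed. More uracil offers more sites, yet long reactions finish brightest with very little, probably because close neighbours dim one another. Both methods punish generosity with the very ingredient that makes them work.

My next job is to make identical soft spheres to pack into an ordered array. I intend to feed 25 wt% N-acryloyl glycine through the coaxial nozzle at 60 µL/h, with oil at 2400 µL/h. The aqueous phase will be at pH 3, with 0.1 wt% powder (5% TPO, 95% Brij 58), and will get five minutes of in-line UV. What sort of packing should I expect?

I have also picked a strong setting without trying a weak one, and side effects may have overtaken the gain. Powder is my acid or uracil, and regular droplets are what I stand to lose. The mechanisms differ, so those cases only tell me where to look. What is known for this formulation is that 0.1 wt% produces small particles of very mixed sizes, probably because the surfactant tips the nozzle into jetting. I should expect disordered packing, which I might wrongly blame on softness.

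I'll drop to 0.001 wt%, enough to cure these droplets if I retain 25 wt% monomer and allow about 20 minutes. I need 10 mg of powder in 10 g of water, diluted a hundredfold into the feed, and a little over 0.8 mL of lit tubing. Before packing anything, I'll confirm conversion by FTIR and measure 100 spheres, looking for a coefficient of variation below 10%.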